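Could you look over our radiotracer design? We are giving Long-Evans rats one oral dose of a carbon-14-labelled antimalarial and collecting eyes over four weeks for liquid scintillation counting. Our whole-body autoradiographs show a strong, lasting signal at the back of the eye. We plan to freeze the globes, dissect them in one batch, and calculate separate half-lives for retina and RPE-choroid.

Replace freezing with brief fixation. That lasting signal probably reflects melanin binding, and thawed retina tends to carry pigment with it. A counter cannot tell which layer supplied the label. At a hundredfold concentration difference, 1% carryover doubles retinal counts, so your retinal half-life could really describe the pigment.

Withdraw aqueous and vitreous before removing each eye. Give the trimmed globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. Blot it, remove the anterior tissues and lens, quarter the cup, and clear the vitreous. Lift off the retina, rejecting heavily pigmented pieces, then peel the RPE-choroid from the sclera. Weigh, combust and count each layer. Confirm the separation histologically in spare eyes.

Pigmented eyes should retain most of their drug, although few compounds have been checked. At an early and a late time, fix one eye per pilot rat and dissect its partner fresh, leaving retina, RPE-choroid and sclera together. Recovery is 100 × fixed/fresh activity per gram. Count the spent formalin too. Neither check excludes movement between layers.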